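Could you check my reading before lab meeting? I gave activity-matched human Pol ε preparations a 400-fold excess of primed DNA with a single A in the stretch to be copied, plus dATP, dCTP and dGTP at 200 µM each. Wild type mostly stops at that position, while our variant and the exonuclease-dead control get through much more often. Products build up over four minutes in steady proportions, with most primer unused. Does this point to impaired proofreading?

Yes, it does. Such comparisons can mislead at template C without dGTP, where wild-type Pol ε inserts A and continues about as often as exonuclease-dead enzyme. Your enzymes face template A and your controls separate, so the ordinary reading holds.

Calculate 100 × full-length / (full-length + stalled), ignoring unused primer, and average across times. Present the variant's higher bypass as consistent with impaired proofreading under these conditions. Findings vary between laboratories, so confirm that the ranking holds in an independent repeat with both controls.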